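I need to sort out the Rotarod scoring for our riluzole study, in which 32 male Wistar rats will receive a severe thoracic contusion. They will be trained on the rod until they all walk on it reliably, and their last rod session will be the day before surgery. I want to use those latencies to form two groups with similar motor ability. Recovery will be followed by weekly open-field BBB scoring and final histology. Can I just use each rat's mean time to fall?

Yes, I should rank the rats by plain mean latency and randomize within matched pairs. That gives me the balanced groups I need.

The combination of this strain, this injury and the Rotarod did make me stop and think. After a severe thoracic contusion, some rats that had learned the task no longer grasp the rod. Scoring them 0 s mixes them up with rats that try and fall, and they might be either unwilling or unable. If I were measuring latency after surgery, I would need a separate attempt record, analyses with and without those zeros, and a prespecified check for refusal.

But my last rod session comes before the injury. Every latency will be from an intact rat that already walks on the rod reliably. Whichever explanation accounts for the failure to grasp after contusion, it can't affect times collected the day before. The recovery outcomes don't use the rod at all.

My steps are therefore the ordinary ones.

1. I will finish training and confirm that each rat takes hold and walks.
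2. At the last session, I will run three trials per rat, with the same speed settings, rest intervals and maximum duration for everyone.
3. I will average the three latencies. A short trial in which a rat tries and slips counts like any other.
4. I will sort the 32 means, pair neighboring animals, and randomly assign one of each pair to riluzole and the other to vehicle.
5. I will keep the allocation hidden from the surgeon and the outcome scorers, and report baseline latency and body weight for both groups.

There are no post-injury zeros here to classify, so a refusal check or a second latency analysis would add nothing. I will allocate on the mean times as planned and judge recovery by BBB score and histology.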